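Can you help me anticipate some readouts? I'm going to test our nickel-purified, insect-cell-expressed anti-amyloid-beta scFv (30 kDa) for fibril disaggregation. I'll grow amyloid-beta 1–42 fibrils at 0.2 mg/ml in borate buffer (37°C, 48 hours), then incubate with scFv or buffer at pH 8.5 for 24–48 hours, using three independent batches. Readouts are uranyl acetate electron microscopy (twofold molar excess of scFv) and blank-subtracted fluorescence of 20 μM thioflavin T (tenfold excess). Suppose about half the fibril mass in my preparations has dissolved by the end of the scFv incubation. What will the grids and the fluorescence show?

I'll follow the peptide, starting at 0.2 mg/ml, or about 44 μM. Without dilution, twofold scFv is roughly 2.7 mg/ml and tenfold is 13 mg/ml. Could that much protein act non-specifically? Ordinary folded proteins are unlikely to dissolve half of a stable fibril preparation, and they bind thioflavin T weakly, so I doubt they would mimic a halving. An irrelevant scFv purified identically would test specificity, including any contribution from co-purified proteases.

The released peptide stays in the tube, probably as scFv complexes or small oligomers. These generally give much less fluorescence than fibrils, and bound scFv should limit regrowth. The remaining fibrils still bind dye, provided I mix before sampling so they aren't left at the bottom. Antibody coating could lower their signal somewhat, while aggregated scFv could raise it, so I would subtract an scFv-only blank incubated alongside.

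On the grid, much of the soluble material is blotted away, but this much scFv can leave a granular carpet and compete with fibrils for the surface. Diluting all samples equally and rinsing with water before staining should control that, and also keep the alkaline buffer from precipitating uranyl stain.

I expect buffer controls to show abundant long fibrils, and treated grids to show fewer, probably shorter ones among globular or amorphous material, with plenty still recognisable. Fluorescence should fall to roughly half the control value. The grids won't give a percentage, and if the halving applies to the tenfold dose, the twofold grids may change less. Measuring amyloid-beta in pellet and supernatant would confirm the mass released.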